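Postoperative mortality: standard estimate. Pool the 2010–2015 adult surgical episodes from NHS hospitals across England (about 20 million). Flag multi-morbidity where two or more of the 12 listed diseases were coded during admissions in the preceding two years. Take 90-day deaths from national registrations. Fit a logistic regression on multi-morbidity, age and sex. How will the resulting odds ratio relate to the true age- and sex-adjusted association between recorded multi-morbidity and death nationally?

Ordinary logistic regression was built for independent observations, whereas your episodes share hospitals, surgeons and sometimes patients. That correlation makes the default standard errors too small, but it does not by itself bias the pooled coefficient. Even if clustering widened the interval severalfold, it would remain narrow with 20 million episodes.

Hospital differences could affect the estimate itself if the hospitals with more recorded multi-morbidity also had higher mortality for other reasons. To create the association, those differences would have to be very large, with multi-morbid patients heavily concentrated in the worst hospitals. In practice, nearly every general hospital treats many patients of both kinds, and differences in risk between patients are much greater than typical differences between hospitals. More importantly, your target is the national association adjusted for age and sex, which includes any contribution from where people are treated. Adjusting for hospital would answer a somewhat different question.

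The method also relies on exposure and outcome being measured properly. Admission codes miss disease in people who have not recently been in hospital, which would matter if you wanted the effect of actual disease burden. You have specified recorded multi-morbidity, so the flag is the exposure of interest. National registrations capture deaths after discharge, and the few linkage failures are unlikely to shift the ratio appreciably.

Finally, the model assumes that age has been given a suitable shape. Broad bands could leave some confounding because multi-morbid patients are older, but the log odds of adult mortality rise fairly smoothly, and a spline handles any curvature easily.

Your odds ratio should closely match the true national age- and sex-adjusted association for NHS surgical episodes in those years, and it will very probably be well above one. Report it with hospital-clustered standard errors, as an overall association across ages and procedures rather than a causal effect.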